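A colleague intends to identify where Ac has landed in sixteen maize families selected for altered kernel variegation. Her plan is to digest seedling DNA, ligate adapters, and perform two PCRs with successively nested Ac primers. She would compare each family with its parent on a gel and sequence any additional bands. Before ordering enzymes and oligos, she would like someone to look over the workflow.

The target here is Ac in maize, where true junction bands can be recovered with neither adapters nor nesting, repetitive as the genome is. Her plan spends steps and oligos on flanks that two simple reactions can supply.

She should order an outward Ac primer that anneals at 72°C and bears a 19-base 5' tail. She also needs several walkers, each comprising that tail, ten degenerate bases and a six-base 3' palindrome, to try separately.

The first tube takes 30–40 ng DNA, 0.2 µM Ac primer and 0.3–0.5 µM walker. About 20 linear cycles annealing at 72°C precede one to three at 55–65°C. She then dilutes this 20- to 30-fold into a reaction with 0.4 µM tail primer for 23–29 cycles, annealing and extending at 70–72°C.

Because her primers are new, she should also run each alone in round one and reamplify those controls. Faint smears are fine. Once only the pair gives bands, and a few cloned bands read beyond the primer through Ac into a flank, she should process all sixteen families this way.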